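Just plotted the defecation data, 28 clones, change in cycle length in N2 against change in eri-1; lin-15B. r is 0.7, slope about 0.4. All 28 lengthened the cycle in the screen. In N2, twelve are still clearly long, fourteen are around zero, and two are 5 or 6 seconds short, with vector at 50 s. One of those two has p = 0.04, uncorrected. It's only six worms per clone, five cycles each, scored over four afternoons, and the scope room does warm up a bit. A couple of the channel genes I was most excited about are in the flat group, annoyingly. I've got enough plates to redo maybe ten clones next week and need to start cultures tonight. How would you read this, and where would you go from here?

This looks like a screen that replicated reasonably well. N2 is less sensitive to RNAi, and selected hits tend to shrink on retesting, so a slope of 0.4 is unsurprising. Hits from an enhanced strain can occasionally reverse in N2, but your two short clones are probably noise, since the shifts are small, 28 tests can give you one or two at p < 0.05 by chance, and a warming room could contribute. Compare them with their own afternoon's vector, but I wouldn't spend next week's plates on them.

Flat doesn't rule out your channels. Six worms can miss a small effect, and if the genes act in neurons, feeding RNAi in N2 will barely reach them.

Tonight I'd start the two channel clones, the eight of the twelve long ones you'd most want to pursue, and vector. Run the channels in both strains, dropping a couple of long clones if plates are tight. Aim for 10 to 12 worms each and ten cycles per worm, with the worm as your replicate. Score blind in mixed order, spread vector through each session, and log the temperature at the stage, keeping plates in the incubator until needed. That is roughly 20 hours of scoring, so cut clones before worms if time is short.

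If the channels again lengthen the cycle only in eri-1; lin-15B, go to mutants or neuron-sensitized RNAi, since further N2 repeats won't settle it.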